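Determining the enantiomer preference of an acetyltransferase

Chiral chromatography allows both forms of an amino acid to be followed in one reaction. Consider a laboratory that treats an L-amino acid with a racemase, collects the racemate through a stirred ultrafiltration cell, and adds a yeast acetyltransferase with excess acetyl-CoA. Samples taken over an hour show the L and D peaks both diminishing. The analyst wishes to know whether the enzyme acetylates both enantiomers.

Such traces can arise in two ways. The enzyme may accept both forms, or it may accept one while racemase that passed through the membrane continually restores the balance. Disappearance alone therefore cannot establish preference.

To separate these explanations, add fresh L-amino acid to the filtrate and follow it for the full hour without acetyltransferase. A return towards equal proportions reveals racemisation. The addition is essential, because a racemate remains racemic whether or not racemase is present. If activity appears, remove it by other means, check amino acid recovery, and test again. Evidence for filter carryover comes from one sugar-nucleotide epimerase, so each preparation needs its own check.

Next, resolve the acetylated products on a chiral column, including early samples. One product enantiomer accompanying two declining substrates suggests interconversion, which an achiral column would conceal. Confirm the assignment with each pure enantiomer, and balance consumption against product and CoA release, using a blank without acetyltransferase.

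An enantiomer qualifies as a substrate only when racemisation cannot account for its conversion.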